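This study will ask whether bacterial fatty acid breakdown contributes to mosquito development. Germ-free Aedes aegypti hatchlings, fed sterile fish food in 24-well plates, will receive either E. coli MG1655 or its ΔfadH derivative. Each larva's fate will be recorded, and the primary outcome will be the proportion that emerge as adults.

The primary comparison will use a low inoculum, because about 10⁸ CFU/mL conceals this mutant's poor support of development. We will start near 10³ CFU/mL, verify delivery by plating, and raise the dose if wild type supports development unreliably. Both strains will also run at 10⁸ CFU/mL, alongside axenic controls. We will count CFU in water over time and in larvae, including fourth instars. A shortfall with normal counts will lead to complementation, while low counts will require resolving growth or colonization first. High-dose equality alone will never be reported as dispensability.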